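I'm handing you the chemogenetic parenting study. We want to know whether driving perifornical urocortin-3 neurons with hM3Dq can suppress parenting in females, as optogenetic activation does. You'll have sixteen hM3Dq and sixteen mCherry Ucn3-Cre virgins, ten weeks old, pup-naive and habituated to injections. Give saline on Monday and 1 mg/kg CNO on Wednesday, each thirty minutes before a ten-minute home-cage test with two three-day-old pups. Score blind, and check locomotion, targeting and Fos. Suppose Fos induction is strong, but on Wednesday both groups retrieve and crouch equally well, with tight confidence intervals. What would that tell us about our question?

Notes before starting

Before I read anything into that null, I need to know what the neurons and the animals were doing on Wednesday. Failed activation seems unlikely with good targeting and strong Fos. Fos doesn't show that hM3Dq reproduces optogenetic firing patterns, so a real difference between the tools remains possible, but that is the kind of answer we're looking for. CNO converting to clozapine doesn't worry me much either, since the mCherry group gets the same dose and locomotion is measured. Sixteen per group with tight intervals also rules out a large effect hidden by noise.

What bothers me is Monday. Saline first and drug second works for behaviours that return to baseline between sessions, and parenting in a virgin female may not. She starts pup-naive, then spends ten minutes sniffing, probably retrieving and crouching over pups. Maternal experience leaves lasting facilitation, and although one short exposure is less than a typical sensitisation schedule, it could remove the initial hesitation on which these neurons act. By Wednesday I'd be pushing against a practised response, possibly with both groups at ceiling.

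The controls share that history, so the group comparison is fair, but they cannot tell me whether experience removed the susceptibility. Nor can Fos, because the neurons could fire perfectly well while downstream parenting circuits override them. Even unchanged control latencies between days wouldn't establish that the behaviour was equally easy to disrupt.

So I'd read the result as showing that this dose doesn't appreciably suppress parenting in females that have already met pups. It would leave open whether hM3Dq can do so in naive females, and wouldn't establish a disagreement with optogenetics. I'm sure about that limit, though masking by a single exposure is only a plausible risk. Since the animals are still naive, I'll give both groups CNO before their first pup encounter and make that between-group comparison the primary test, moving saline to Wednesday. It costs no extra mice.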